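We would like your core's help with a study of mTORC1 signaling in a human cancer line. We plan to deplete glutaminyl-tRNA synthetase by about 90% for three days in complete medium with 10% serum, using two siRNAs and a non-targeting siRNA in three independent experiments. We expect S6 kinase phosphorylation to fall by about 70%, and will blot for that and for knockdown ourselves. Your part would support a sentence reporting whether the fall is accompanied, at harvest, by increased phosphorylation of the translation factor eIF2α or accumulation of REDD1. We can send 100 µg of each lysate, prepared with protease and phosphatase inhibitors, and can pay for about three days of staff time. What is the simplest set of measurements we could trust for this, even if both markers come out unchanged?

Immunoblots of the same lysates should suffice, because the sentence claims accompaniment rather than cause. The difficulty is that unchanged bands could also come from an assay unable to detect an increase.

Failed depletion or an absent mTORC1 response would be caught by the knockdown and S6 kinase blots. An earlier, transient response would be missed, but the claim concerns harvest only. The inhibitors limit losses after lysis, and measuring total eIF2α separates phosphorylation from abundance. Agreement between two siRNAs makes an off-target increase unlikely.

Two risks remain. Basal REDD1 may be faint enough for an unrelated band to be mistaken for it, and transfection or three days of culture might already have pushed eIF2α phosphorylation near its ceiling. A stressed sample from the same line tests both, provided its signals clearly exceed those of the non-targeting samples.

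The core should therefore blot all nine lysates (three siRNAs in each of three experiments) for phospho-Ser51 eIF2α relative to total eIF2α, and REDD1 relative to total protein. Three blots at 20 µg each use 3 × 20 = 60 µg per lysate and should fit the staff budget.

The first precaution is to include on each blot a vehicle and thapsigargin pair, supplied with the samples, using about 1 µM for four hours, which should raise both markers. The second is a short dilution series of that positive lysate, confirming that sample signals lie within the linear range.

Would this set still suffice if neither marker moved? The stated facts do not predict either result, because the depth of knockdown does not reveal how much charging capacity remains or how the cells adapt over three days. The design does not depend on such a prediction, however. If thapsigargin raises both signals and the samples lie within the linear range, flat bands are a real observation about those two markers at harvest.

They would not show that protein synthesis is normal, since neither marker measures a rate, or that no stress response occurred earlier. The proposed sentence asserts neither of those things, so it needs no further assay.

The three immunoblots are therefore the complete job. Each siRNA should be reported as a fold change against the non-targeting control from the same experiment, with an interval across the three experiments showing how large a rise could have been missed. If the controls respond and the samples do not, the authors can write with good confidence that the fall in S6 kinase phosphorylation was accompanied by no detectable increase in eIF2α phosphorylation or REDD1 at harvest.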